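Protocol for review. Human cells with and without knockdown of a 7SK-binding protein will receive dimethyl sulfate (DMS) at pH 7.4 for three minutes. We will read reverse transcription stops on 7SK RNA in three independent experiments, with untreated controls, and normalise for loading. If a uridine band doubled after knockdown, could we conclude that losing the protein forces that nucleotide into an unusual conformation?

Comments. The conclusion treats a surprising signal as a surprising shape, with the reacting group's identity taken on trust. Yet a residue modified by the cell may be inherently more reactive while sequencing normally. Merely uncovering it would then raise the signal.

This U could be a pseudouridine that the protein normally shields, and the proposed rearrangement might never occur. Pseudouridine seems to react more readily with DMS, though experience elsewhere is mixed and it must be checked here. A doubling passes the conventional 1.5-fold cutoff, but establishes neither a new conformation nor direct contact. Before making a structural claim, do the following.

1. Keep reproducible U and G stops in both profiles, plotted apart from A and C.
2. From each condition, take about 30 micrograms of total RNA unexposed to DMS. Treat it with 0.17 M of the carbodiimide CMCT in denaturing buffer near pH 9 for 10 minutes at 37 °C.
3. Precipitate, and strip ordinary G and U adducts in pH 10.4 carbonate for four hours at 37 °C.
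4. Map stops alongside controls without CMCT.
5. If the site is similarly positive in both conditions, report a probable pseudouridine that becomes more accessible. If it is clearly negative, consider an ordinary uridine in an altered environment.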